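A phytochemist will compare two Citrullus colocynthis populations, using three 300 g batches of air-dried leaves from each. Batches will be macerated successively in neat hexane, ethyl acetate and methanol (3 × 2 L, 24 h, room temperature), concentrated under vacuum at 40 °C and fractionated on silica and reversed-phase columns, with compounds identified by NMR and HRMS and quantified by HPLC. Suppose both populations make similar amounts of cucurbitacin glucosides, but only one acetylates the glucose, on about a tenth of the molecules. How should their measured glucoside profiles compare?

Your HPLC will separate acetylated glucosides from their parents, and NMR will locate the acetyl group, but neither tells you when it was attached. The question is therefore whether the work-up could create or erase a 10% share.

Ethyl acetate is a possible acetyl donor, particularly to the primary hydroxyl of glucose. However, transesterification needs a catalyst to proceed usefully, and you have neutral solvent, room temperature and gentle evaporation. Residual leaf esterases or silica could contribute a little, but they would have to convert several percent of the pool to blur your comparison. Traces are more likely. If neither population acetylated its glucose, you would expect little or none in both, without a consistent tenth in just one. A small direct extraction in aqueous acetonitrile, analysed by LC-MS, would confirm the origin.

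Methanol could conversely remove acetyl groups or allow them to migrate, but extensive loss is unlikely under these mild conditions. The acetates will also favour the ethyl acetate extract more than their parents do, so sum across extracts before calculating proportions. Use NMR or fragmentation to distinguish sugar acetylation from the native side-chain acetate of cucurbitacin E, since these can give identical formulae.

You should see similar total glucosides in both populations. One should show additional, later-eluting peaks, 42.011 Da heavier than their parents and making up roughly a tenth of the total, with correspondingly less parent. The other should show at most traces of them.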